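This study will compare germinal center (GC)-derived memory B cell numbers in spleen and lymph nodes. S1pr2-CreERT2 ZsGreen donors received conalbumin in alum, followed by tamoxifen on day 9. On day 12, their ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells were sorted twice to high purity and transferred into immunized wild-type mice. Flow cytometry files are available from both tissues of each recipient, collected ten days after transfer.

Origin will be assigned from ZsGreen alone. That would be unsafe in an intact reporter mouse, where the driver also labels activated cells that become memory outside GCs at any stage of the response. About half of labeled memory can then be GC-independent, and a division-history reporter is needed to resolve it. Reports of that mixture vary, so anyone analyzing intact mice should check it locally.

Here, the only labeled cells entering the recipients were purified GC cells. Their green memory descendants are GC-derived by design, and the standard analysis applies.

We will review the routine post-sort purity records, then gate live, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺. All isotypes will be included regardless of antigen binding, since further selection would discard valid cells. Each tissue's count will equal the gated fraction of live cells multiplied by its total viable cell count. Tissues will be compared within recipients, and we will report the paired difference with its confidence interval and the underlying event counts.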